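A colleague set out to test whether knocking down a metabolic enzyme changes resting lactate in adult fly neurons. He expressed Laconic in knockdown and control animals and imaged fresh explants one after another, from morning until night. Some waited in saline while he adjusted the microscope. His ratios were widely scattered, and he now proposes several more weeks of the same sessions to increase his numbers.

More sessions would keep mixing genotype with time of day and time in saline. His question concerns a steady state, and it does not require living tissue at the microscope. Although fixation might be expected to erase the signal, relative differences remain detectable after brief cold treatment.

He should dissect both groups in PBS at one circadian time, with equally short delays, and fix them in ice-cold 4% paraformaldehyde for a single duration of 30 to 45 minutes. After rinsing and mounting them identically, he should excite near 458 nm, unmix the background and calculate YFP/CFP for each compartment in each brain. A rise indicates less lactate.

Three checks make this credible. Brains given 40 mM lactate before fixation should read lower than those given PBS. A compartment with little of the enzyme should stay unchanged. Pyronic, in separate flies, argues against a shared artifact if it moves the opposite way.

Support so far comes only from mushroom bodies, so the lactate bath matters especially if he studies other neurons.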